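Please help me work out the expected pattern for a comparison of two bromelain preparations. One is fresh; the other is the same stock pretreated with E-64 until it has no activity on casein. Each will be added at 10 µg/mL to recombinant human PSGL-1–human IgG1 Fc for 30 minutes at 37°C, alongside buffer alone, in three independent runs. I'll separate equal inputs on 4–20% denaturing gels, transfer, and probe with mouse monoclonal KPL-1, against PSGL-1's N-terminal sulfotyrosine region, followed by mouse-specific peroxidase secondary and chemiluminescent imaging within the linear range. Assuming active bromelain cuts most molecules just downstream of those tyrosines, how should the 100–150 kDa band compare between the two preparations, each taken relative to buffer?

The band reports molecules that still carry the KPL-1 epitope. A cut just downstream of the sulfotyrosines releases that epitope on a short peptide, which will run near the dye front or be lost during transfer. The remaining fusion protein may migrate close to its original position, but KPL-1 will no longer detect it.

Recognition of the human Fc by the secondary antibody could complicate this, by leaving signal on molecules that have lost their N-terminus or making the band sensitive to Fc cleavage. To change the pattern, that cross-reaction would have to rival the specific signal. KPL-1 does not target Fc, and a mouse-specific secondary should bind human IgG1 weakly at most, so this is unlikely. Any additional cutting at the Fc hinge would not restore an epitope already removed.

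The other possibility is that inhibited bromelain recovers activity on dilution or in sample buffer. E-64 binds the active-site cysteine covalently and irreversibly, however, and the casein test shows that inhibition is essentially complete. Any remaining trace should have little effect in 30 minutes.

Fresh bromelain should therefore leave a faint or absent 100–150 kDa band relative to buffer, with the remaining intensity roughly tracking the uncut fraction and no strong, slightly smaller product appearing. The E-64-treated preparation should give a band at the same position and approximately the same intensity as buffer. That contrast would attribute the loss to cysteine protease activity.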